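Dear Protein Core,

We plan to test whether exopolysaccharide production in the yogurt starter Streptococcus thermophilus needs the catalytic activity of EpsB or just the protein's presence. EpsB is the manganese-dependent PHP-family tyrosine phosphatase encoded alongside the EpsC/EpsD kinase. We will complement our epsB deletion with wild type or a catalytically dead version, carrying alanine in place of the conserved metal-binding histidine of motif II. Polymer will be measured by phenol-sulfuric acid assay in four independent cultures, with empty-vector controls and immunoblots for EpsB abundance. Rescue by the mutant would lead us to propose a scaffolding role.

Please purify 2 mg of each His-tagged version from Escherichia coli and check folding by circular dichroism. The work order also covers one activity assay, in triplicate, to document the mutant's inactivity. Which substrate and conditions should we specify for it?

Your scaffolding argument would rest on the mutant being unable to dephosphorylate its target in the cell, so I need an assay that can expose a little remaining activity. Replacing one histidine in a site that holds several metal ions may only weaken metal binding. The purified mutant could then consist mostly of incompletely loaded molecules, having lost manganese during nickel chromatography and dialysis, while a useful share stays loaded in the streptococcal cytoplasm. Circular dichroism and your immunoblots cover gross misfolding and poor expression, but neither would show this.

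My first thought is p-nitrophenyl phosphate, which is cheap and should work with wild type. However, it makes few of the contacts that a protein substrate does, and it is usually assayed at alkaline pH. A damaged enzyme could look dead against it yet still act on phosphorylated EpsD held in place by protein binding. Traces of E. coli phosphatases could also hydrolyze it, making a weak signal easy to dismiss as background. Since a few percent of normal activity might suffice when EpsB is expressed from a plasmid, you could mistake catalytic rescue for scaffolding.

A phosphotyrosine peptide comes closer, but still lacks most of those contacts. EpsD itself takes an extra preparation, and it will probably carry varying numbers of phosphates on its tyrosine tail. A molecule that loses one may still stain well with a phosphotyrosine antibody, so I would want those forms separated on the gel.

I cannot say that this mutant will retain activity, but I am fairly sure that only the natural substrate tests your claim adequately. I would specify tyrosine-phosphorylated EpsD, produced with the activating region of EpsC and purified free of ATP. Use about 5 µM substrate and 1 µM EpsB in 50 mM HEPES at pH 7.5, with 100 mM sodium chloride and 1 mM manganese chloride, at your culture temperature. Follow the triplicates over four hours on Phos-tag gels, alongside substrate alone. Include wild type diluted tenfold and a hundredfold, so that an unchanged mutant lane gives you an upper limit on its activity.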